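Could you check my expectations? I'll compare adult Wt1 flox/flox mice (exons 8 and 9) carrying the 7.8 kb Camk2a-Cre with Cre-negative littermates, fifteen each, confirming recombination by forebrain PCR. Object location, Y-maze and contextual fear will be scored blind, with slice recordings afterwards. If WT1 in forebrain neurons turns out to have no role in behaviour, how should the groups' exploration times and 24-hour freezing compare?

Let's list what differs between our groups besides neuronal WT1. Both carry the loxP sites and meet the same arenas, handling and shocks, so those cancel. What remains is the Cre transgene and anywhere else it acts.

We might worry about the kidney, because podocytes need WT1 and losing one copy throughout the body can cause renal disease. A sick mouse could explore less and appear to freeze more. But we would need substantial deletion in podocytes, and the Camk2a promoter drives Cre mainly in postnatal forebrain excitatory neurons. The kidneys should retain two working floxed alleles, so the disease of constitutive heterozygotes doesn't carry over.

There is a side route, since Camk2a-Cre lines can recombine in the male germline. A Cre-positive father could pass on a deleted allele, which forebrain PCR in Cre-positive mice wouldn't distinguish from the intended deletion. That allele would reach Cre-positive and Cre-negative pups about equally, though, so it is unlikely to create a group difference. We can keep it out by passing Cre through the mother and checking ear DNA for the deleted band.

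Finally, Cre itself or its insertion site could affect neurons, and our Cre-negative littermates don't control for that. To mislead us, it would have to shift behaviour by something like a standard deviation, roughly what fifteen per group reliably detects. Postnatal forebrain Cre drivers are generally well tolerated, and nothing here suggests an effect that large. A Cre-only cohort would be a reasonable follow-up if we found a phenotype.

So if forebrain neuronal WT1 has no behavioural role, we should expect similar total exploration times, similar preference for the moved object and similar 24-hour freezing, within ordinary scatter. Y-maze performance should match too, and the littermate comparison is sound as planned.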